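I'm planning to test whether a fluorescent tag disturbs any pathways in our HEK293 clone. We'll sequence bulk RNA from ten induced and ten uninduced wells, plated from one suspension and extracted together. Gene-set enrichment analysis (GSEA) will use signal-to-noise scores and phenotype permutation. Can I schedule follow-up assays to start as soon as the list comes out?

Most people would worry about having enough samples to permute, but ten per group is ample. I'd look instead at ranking by a ratio whose denominator varies for reasons of its own, since that can pick winners on an irrelevant quality. Bacterial surfactant halos mislead in this way: they reward travel across agar as well as activity.

Your wells may have very low dispersion, in which case scores climb with read count. A few abundant responders can then make a set beat the shuffled null, and you'd spend assays on falsely enriched pathways.

Schedule a checkpoint first. Estimate dispersions in edgeR and draw score boxplots for successive 1,000-gene bins of mean count. If they fan out steadily, use preranked GSEA with gene-set permutation and unweighted scoring. Book assays after cross-checking those hits with camera, which accounts for correlated genes.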